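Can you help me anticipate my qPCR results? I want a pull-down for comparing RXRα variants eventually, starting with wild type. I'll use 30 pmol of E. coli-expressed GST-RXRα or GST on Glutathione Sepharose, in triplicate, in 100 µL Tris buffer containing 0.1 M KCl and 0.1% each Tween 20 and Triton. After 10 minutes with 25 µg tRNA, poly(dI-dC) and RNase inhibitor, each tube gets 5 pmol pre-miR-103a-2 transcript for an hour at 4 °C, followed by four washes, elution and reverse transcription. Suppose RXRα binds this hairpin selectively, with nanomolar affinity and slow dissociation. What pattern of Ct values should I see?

Your tubes contain 300 nM protein and 50 nM hairpin. With a dissociation constant in the low to tens of nanomolar, that sixfold protein excess should capture much of the RNA, even if only part of the bacterial preparation is active. Slow dissociation means that a good share will survive four washes.

Could RNA sticking to GST or Sepharose give the same signal? It would have to rival the amount held by RXRα, which is unlikely here. Your 25 µg of tRNA is roughly 1 nmol, about a 200-fold molar excess over the hairpin, and the salt, detergents and washes further reduce weak adsorption. The GST tubes also have the same tag and beads, so whatever sticks to these sets the control Ct without creating a difference between groups. Because qPCR is so sensitive, expect that background to give a real Ct.

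At near-perfect amplification efficiency, each tenfold difference in recovery is about 3.3 cycles. As a rough illustration, recovering 20% of input with RXRα and 0.02–0.2% with GST would give a gap of 7–10 cycles. The absolute values will depend on dilution and on how efficiently the hairpin is reverse transcribed.

You should see consistently lower Ct values for GST-RXRα than for GST alone, plausibly by around 5–10 cycles, with each set of triplicates clustered well apart from the other and the GST values somewhat more scattered.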